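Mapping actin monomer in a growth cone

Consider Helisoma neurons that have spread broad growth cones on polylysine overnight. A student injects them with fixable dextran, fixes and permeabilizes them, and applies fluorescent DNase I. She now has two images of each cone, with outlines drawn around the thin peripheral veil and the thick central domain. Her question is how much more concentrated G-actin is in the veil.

Dividing by dextran corrects for thickness, but it treats all bound probe as monomer. DNase I also labels filament pointed ends and mitochondria. Their contribution must be measured in sister cells permeabilized while alive, so that monomer escapes before fixative can trap it.

1. Set up two sister groups per condition, each with about a dozen cones, and repeat across cultures.
2. Fix the dextran-loaded group in formaldehyde, then permeabilize it.
3. Treat the other group, still living, for 3–5 minutes with 1% Triton X-100 in 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol. Match the medium's osmolarity using salts and sucrose. Wash once and fix.
4. Stain both with 5 µg/mL DNase I, use identical imaging settings, and subtract background.
5. In fixed-first cones, mask pixels with negligible dextran. Calculate R = DNase I/dextran by region, then E = R(periphery)/R(center).
6. Obtain each region's residual fraction, f, by dividing its mean DNase I intensity in extracted cones by that in fixed-first cones. Dextran plays no part here because extraction removes it.
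7. Report E with both fractions.

One might expect the filament-rich veil to retain most signal. In growth cones, however, the residual tends to be highest centrally, where mitochondria bind probe and exclude dextran. E then probably understates peripheral enrichment. Evidence for this direction is thin, so let your own fractions decide. A higher peripheral f warns that the enrichment could be an artifact.

Soluble signal can be estimated as R × (1 − f), bootstrapping both groups for uncertainty. This unvalidated correction assumes that all monomer leaves and all other sites remain, so present uncorrected values too. Neither version gives absolute concentration or the fraction able to polymerize.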